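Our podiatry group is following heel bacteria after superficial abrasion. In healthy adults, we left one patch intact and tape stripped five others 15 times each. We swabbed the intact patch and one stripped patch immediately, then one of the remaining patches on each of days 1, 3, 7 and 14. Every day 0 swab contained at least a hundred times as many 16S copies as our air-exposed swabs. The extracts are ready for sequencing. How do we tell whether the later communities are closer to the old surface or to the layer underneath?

Use the intact patch as your surface baseline and the freshly stripped patch as your deep baseline.

That choice goes wrong when stripping removes essentially all the skin that carries bacteria. On the upper buttock this happens by about 15 strips. A wound swab then mostly reflects contamination, and the deep reference has to come from a separate patch stripped about 10 times. Your freshly stripped heels, however, all gave at least a hundred times the blank signal. The exposed layer still holds plenty of bacterial DNA, which is plausible given the heel's thick stratum corneum. You have no need for a shallower reference.

Proceed with the ordinary analysis.

1. Sequence baselines, follow-ups and air swabs together, spreading visits across plates so that day is not confused with batch. If you pre-amplify, verify that this leaves composition intact.
2. Apply the same quality filtering throughout, and review the blanks for contaminants as you normally would.
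3. For each follow-up, calculate two weighted UniFrac distances, one to each of that participant's day 0 samples. Avoid a pooled baseline, because variation between people can swamp variation between layers.
4. Plot both distances over the four visits, showing individuals as well as the group summary.
5. Subtract the distance to the deep baseline from the distance to the surface baseline. A positive value means that the sample is closer to the layer underneath. Report the original distances too, since a sample can be far from both.

Labs have had mixed results on depth limits and recovery patterns, so read the direction from your own curves and repeat the qPCR comparison if you change tape or site. Without intact patches at follow-up, you cannot estimate natural drift, which is worth stating. A community that still differs from the surface on day 14 may simply need more time.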